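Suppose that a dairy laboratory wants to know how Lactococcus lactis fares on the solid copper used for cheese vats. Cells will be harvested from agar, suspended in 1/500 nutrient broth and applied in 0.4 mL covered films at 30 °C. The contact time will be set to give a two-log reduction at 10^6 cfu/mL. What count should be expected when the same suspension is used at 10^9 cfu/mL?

Begin by asking whether the dose is all present at the start. If it is, a thousand times as many targets can soak it up and spare one another. If it is fed in throughout the exposure, removal may be offset by fresh supply, and each target's risk may change little.

The vat metal stays beneath the film for the whole test. A student who shares out an estimated quantity of dissolved copper among 4 × 10^8 cells might predict that most will live, and so badly underrate the surface.

Reasoning alone cannot tell us whether supply keeps up. For agar-grown E. coli, the fraction surviving on copper can be roughly independent of density between 10^5 and 10^9 cfu/mL. Renewal of ions and killing by contact are suggested causes only. Results differ among laboratories, and extending the pattern to Lactococcus is a hypothesis.

The working prediction is therefore 10^9 × 0.4 × 10^(−2), or four million survivors, against 4,000 from the lighter film. To check it, expose 10^6, 10^8 and 10^9 cfu/mL in the same run, with inert controls and at least three independent cultures. Fit log reduction against log density, and ask whether the slope's confidence interval excludes a meaningful decline. Hold contact time and pre-culture fixed, because in E. coli these outweigh density, with liquid-grown cells surviving better than those taken from agar.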